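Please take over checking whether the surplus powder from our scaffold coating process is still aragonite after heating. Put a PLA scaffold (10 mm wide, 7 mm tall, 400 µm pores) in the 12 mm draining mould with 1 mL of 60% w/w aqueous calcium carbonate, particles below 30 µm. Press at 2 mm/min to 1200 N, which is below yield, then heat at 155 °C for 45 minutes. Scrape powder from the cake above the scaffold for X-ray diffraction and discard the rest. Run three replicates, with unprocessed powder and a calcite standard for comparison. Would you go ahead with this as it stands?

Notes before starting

The thing I have to establish is whether the leftover powder remains aragonite after this process. Dry aragonite generally needs around 400 °C to convert to calcite at a useful rate, so 155 °C for 45 minutes is mild. Water offers an easier route through dissolution and reprecipitation, but the mould drains and the remaining moisture should evaporate during heating. Any conversion while the cake is warm and damp would belong to the real process, and diffraction should report it.

Pressing could conceivably affect the mineral too. However, 1200 N over a 12 mm bore is only about 11 MPa, applied slowly, with nothing like the shear of prolonged milling. It mainly packs and dewaters the particles. I see no reason for a separate pressing control when the question concerns the final state.

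The PLA will soften at this temperature, and hot moisture may release a little lactic acid that etches adjacent carbonate. That could make powder inside the pores differ from the cake. It would matter if I were making a claim about the coating, but I've been asked about the surplus, and the cake is exactly that material. A millilitre of slurry holds nearly a gram of carbonate, so traces of acid or polymer should be negligible in what I scrape off. Discarding the rest loses nothing this question needs.

As for the measurement, calcite's strongest reflection, near 29.4 degrees with copper radiation, is well separated from the aragonite pair near 26.2 and 27.2. Particle alignment could change their relative heights without making one phase look like the other. The powder is already fine enough for identification, the unprocessed sample reveals any calcite present at the start, and the standard confirms its position.

Yes, I'll run the three replicates as written. I expect the powder to remain aragonite, and I'm confident this comparison would show any substantial conversion if that expectation is wrong.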